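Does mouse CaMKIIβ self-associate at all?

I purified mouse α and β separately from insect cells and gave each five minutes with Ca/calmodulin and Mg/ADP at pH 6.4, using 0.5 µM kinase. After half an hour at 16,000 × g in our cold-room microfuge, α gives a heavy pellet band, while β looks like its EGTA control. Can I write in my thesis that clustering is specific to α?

Best answer: Not yet, because your microfuge would miss most β clusters. They are probably smaller or looser than α's, so the α band doesn't validate the spin for β.

Pre-clear your stock at 100,000 × g for 45 min at 4 °C. Repeat the reactions, then spin equal volumes of induced and EGTA samples at 100,000 × g for 30 min, also at 4 °C. Compare pellet/(pellet + supernatant). Some free kinase will come down, but your EGTA tube measures that. Expect a rise above background, though less than with α.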